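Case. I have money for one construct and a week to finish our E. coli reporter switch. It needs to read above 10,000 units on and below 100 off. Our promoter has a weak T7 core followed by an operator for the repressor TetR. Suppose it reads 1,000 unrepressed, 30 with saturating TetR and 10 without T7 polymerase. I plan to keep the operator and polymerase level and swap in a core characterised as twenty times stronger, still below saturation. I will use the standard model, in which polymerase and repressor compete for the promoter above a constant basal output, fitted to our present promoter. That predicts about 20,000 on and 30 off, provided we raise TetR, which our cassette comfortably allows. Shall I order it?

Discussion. The on prediction looks sound. Subtracting the 10 units seen without polymerase leaves 990, and twenty times that is about 19,800. Saturation could spoil this, but you have ruled it out, and even half the advertised gain would put you near your target.

The off prediction depends on what the 30 units are made of. Your model treats them as a constant floor, yet removing T7 polymerase leaves only 10. The other 20 need polymerase and survive saturating TetR. Too little repressor cannot explain them, since saturating means that adding more no longer helps.

Could they come from T7 transcription starting elsewhere on the plasmid? If so, they might stay constant and your design would work, but nothing you describe points to a second start site. The simpler source is the promoter itself. TetR sits downstream of the core, so it need not exclude polymerase completely, and an enzyme that starts transcribing may sometimes displace it. A model of pure competition forbids output from a repressor-bound promoter, so the fit hides any such escape in the basal term.

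On that reading, about 2% of T7 output gets through however much TetR you supply. The stronger core then gives 10 plus twenty times 20, or about 410 off. An intermediate core would not rescue you, because reaching 10,000 on already means about 210 off. You need a ratio above 100, and this arrangement tops out near 50.

The leak must therefore fall roughly fivefold with the strong core. Moving or doubling the operator might achieve that, but it could also cut the on signal, and you get only one attempt. Reducing polymerase in the off state is more predictable, because that reduction should multiply the repression you already have.

I would not order it as drawn, as I think it will probably read around 400 off. Spend your one construct on the strong core and existing operator together with TetR-repressible T7 polymerase, replacing the present polymerase source and aiming for its current level when on.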